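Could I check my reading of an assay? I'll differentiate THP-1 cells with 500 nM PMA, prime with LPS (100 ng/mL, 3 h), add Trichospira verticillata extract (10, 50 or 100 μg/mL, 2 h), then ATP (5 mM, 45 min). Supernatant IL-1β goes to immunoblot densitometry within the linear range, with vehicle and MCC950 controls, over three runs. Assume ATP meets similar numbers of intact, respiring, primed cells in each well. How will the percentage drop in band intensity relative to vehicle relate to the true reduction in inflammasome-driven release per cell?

The main way a plant extract could fool you is by killing cells or weakening priming, since either would fade the band without inhibiting the inflammasome. But you have similar numbers of healthy, primed cells meeting ATP, so the per-cell denominator is effectively constant. Within the linear range, equal fractions of supernatant give a mature 17 kDa band proportional to the amount released, and MCC950 shows how much of that signal depends on NLRP3, which should be most of it. So the percentage drop should track the true reduction in average release per cell roughly one to one. A band 60% weaker than vehicle means about 60% less release, within run-to-run scatter.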